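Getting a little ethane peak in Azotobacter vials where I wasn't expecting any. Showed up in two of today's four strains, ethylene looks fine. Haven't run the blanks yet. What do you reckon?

My guess is a little V- or Fe-only nitrogenase activity, especially if those two are nif mutants or short of Mo, but background ethane needs excluding first.

1. Run medium plus today's acetylene, with the same stoppers. If the peak is similar, subtract it or use cleaner gas.
2. Incubate the two cultures without acetylene. Ethane here suggests stoppers or carryover, so use fresh stoppers and flush the syringe.
3. Resample the original vials an hour apart, checking retention time against an ethane standard. Ethane rising alongside ethylene, even at roughly 0.5% of it, suggests Mo-independent activity. Low ratios can mean a mixture with Mo-nitrogenase.

If it's real, regrow with 1 to 10 µM fresh molybdate, which should repress it. If it persists, check the genotypes, particularly for defects in Mo uptake or regulation.

Even A. vinelandii lacking vnfDGK and anfDGK can make ethane in Mo-depleted medium with vanadate, possibly because NifDK accepts the vanadium cofactor, so ethane there needn't mean a failed knockout.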